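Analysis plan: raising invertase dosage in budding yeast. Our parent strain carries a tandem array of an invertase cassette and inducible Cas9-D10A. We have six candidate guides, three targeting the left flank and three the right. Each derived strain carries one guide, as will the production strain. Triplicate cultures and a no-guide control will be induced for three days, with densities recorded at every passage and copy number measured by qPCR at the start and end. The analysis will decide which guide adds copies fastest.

A hasty recommendation of a middling guide would give up speed for nothing. Unequal strengths are advisable when both flanks of one array are nicked in the same cell, where two strong nicks can underperform. Each strain here has one guide, so solo performance is exactly what matters.

We will sum log2(final density / initial density) across passages to count generations, then calculate (final copies − initial copies) / generations for each culture. We will compare means and confidence intervals with the control and take the fastest guide forward.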